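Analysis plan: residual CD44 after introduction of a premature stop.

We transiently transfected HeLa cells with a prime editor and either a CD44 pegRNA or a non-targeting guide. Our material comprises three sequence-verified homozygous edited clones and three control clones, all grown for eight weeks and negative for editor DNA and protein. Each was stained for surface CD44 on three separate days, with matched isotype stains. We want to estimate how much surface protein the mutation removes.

**Choice of comparison.** We will compare edited clones directly with control clones. In freshly transfected pools, that comparison can overstate editing, because a nickase brought to a gene can lower its protein without writing an edit, even when mRNA holds steady. Such pools call for a control with the same pegRNA and a nickase lacking reverse transcriptase. Our clones no longer contain the editor, so no nickase group or background correction is needed.

**Steps.**

1. We will apply the same gates to every sample, excluding debris, doublets and dead cells. Any exclusion for a technical failure, such as a clog, will be recorded with its reason.
2. We will inspect each histogram for a single population. A clone with two peaks will be checked for mixed origin before it is summarized.
3. For each clone and day, we will subtract the median isotype fluorescence from the median CD44 fluorescence.
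4. We will divide each corrected value by the mean of the control clones stained that day, which allows for daily differences in staining.
5. We will average the three days to obtain one value per clone. The clone is the unit of replication, so each group contributes three values.
6. We will calculate surface protein loss as 1 − E/C, where E and C are the means of the edited and control groups. We will plot every clone and give a 95% confidence interval.

**Interpretation.** A reduction shared by the edited clones will be attributed to the stop codon. Signal indistinguishable from the isotype stain will be described as undetectable with this antibody, and consistent signal above it will be reported as residual staining. The existing genotypes will appear beside the protein values in the final table.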